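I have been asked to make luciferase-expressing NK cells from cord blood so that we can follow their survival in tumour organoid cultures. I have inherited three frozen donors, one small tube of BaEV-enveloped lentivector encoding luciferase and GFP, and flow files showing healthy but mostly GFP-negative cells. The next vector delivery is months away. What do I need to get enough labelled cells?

Raising the dose would empty my tube for a modest return. The bigger lever is viscosity. Moving from ordinary medium, about 0.8 centipoise (cP), to 3 cP should give primary NK cells something like five to eight times the transduction without measurable toxicity. That rests on limited in vitro work, so I must confirm it in my cord blood cells.

My envelope is already right. NK cells are rich in BaEV receptors, whereas a VSV-G vector would find few receptors and hardly benefit. I will titre on NK cells, since HEK293T cells would undersell this stock.

Calibration deserves the most care, because the benefit peaks near 3 cP and polymer grades differ. I will make 3% methylcellulose, roughly 56 kDa, in basal medium and run 0.1–0.8% dilutions through a capillary viscometer at 37°C. Dividing each flow time by water's and multiplying by 0.69 gives approximate cP. Then I can interpolate log viscosity against concentration.

My stock volume is final volume × target concentration / 3%. If calibration called for 0.45%, that would mean 30 µL in a 200 µL well, with the cell suspension and vector counted within that total.

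After a week's expansion, I will seed 100,000 cells per well in a 96-well plate with vector, medium, polymer and 100 U/mL IL-2. The Vectofusin-1 can stay in the freezer, as it does less alone and adds nothing here. At 24 hours I will wash with warm medium and resume culture. A second day would gain me nothing.

Each donor gets an unthickened control and several viscosities bracketing 3 cP, followed by lower vector doses in case saturation masks a difference. Pseudotransduction could fool me early, so I will wait until day nine to record viability, percentage positive and total live positive cells, then confirm killing. If I see no improvement, I will remeasure viscosity and check the receptors.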